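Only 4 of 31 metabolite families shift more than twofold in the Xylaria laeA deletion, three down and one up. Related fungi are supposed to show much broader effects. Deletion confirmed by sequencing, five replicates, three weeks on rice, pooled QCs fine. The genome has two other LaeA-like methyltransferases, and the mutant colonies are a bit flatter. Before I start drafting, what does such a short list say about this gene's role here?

It says that this LaeA has a selective effect on the metabolites you can detect after three weeks on rice. That is a credible result, and with a confirmed deletion, five replicates and good QCs, I'd start drafting. The reach of LaeA varies considerably among fungi, and increases as well as decreases are normal. What you can't yet claim is that its role is narrow in general.

There are three reasons the list could understate its role, likeliest first.

1. You sampled one medium at one late time. LaeA effects often depend on conditions, and a delayed producer can catch up by three weeks. A very productive medium can also hide dependence. In Aspergillus niger, some compounds that need LaeA on Czapek yeast autolysate (CYA) agar are made without it on the richer yeast extract sucrose agar. Whether rice does this in Xylaria is uncertain. Sampling rice at one and two weeks, plus a leaner medium such as CYA, is the quickest test and the one I'd run while writing. Report each medium separately, and count a family as untested wherever neither strain makes it.
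2. Your measure differs from the ones behind the broad claims. Many of those count transcripts or clusters, whereas you count detectable families above a cutoff. Plot all 31 effect sizes with confidence intervals, and check individual features, since family totals can hide opposing changes. Many small decreases would suggest a broad but weak effect.
3. Another methyltransferase may compensate. Most filamentous ascomycetes have several LaeA-like proteins, often with different jobs, so their presence is weak evidence. Build a quick phylogeny with characterized LaeA proteins to confirm that you deleted the true ortholog. I'd only make double mutants if redundancy becomes a central claim.

The flatter colonies suggest a developmental role, so photograph them and measure radial growth. Check biomass on rice too, using ergosterol or fungal DNA, because poorer growth could contribute to the decreases. Reviewers will probably want a complemented strain or an independent deletion showing that both the chemistry and the morphology follow the gene.

For the draft, you could write, "Deletion of laeA altered four of 31 detected metabolite families more than twofold, indicating a selective effect under the conditions tested."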